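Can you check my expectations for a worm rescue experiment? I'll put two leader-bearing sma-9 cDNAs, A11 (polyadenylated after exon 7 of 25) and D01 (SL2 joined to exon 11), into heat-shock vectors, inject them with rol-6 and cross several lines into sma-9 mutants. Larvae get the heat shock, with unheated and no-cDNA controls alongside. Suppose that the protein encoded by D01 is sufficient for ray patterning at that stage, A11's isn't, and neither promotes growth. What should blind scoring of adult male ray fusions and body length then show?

Let's start with what we are putting into the worm. Short cDNAs can be broken copies of a longer message, although a spliced leader joined at an exon boundary is hard to create by truncation. More importantly, the heat-shock promoter will express either insert whatever its origin, so this doubt cannot change our scores. It only means that rescue shows what the protein can do, without proving that worms normally make it.

Next we put the clocks side by side. A pulse of roughly 30 to 60 minutes at 33°C should supply protein for some hours, while the ray lineages divide and acquire their identities over roughly ten hours around late L3 and early L4. An L1 pulse could fade a day too soon, but we are supposing sufficiency at the stage we heat, so staged larvae should respond. Growth continues for days, so a brief pulse would be a weak test of a growth function. Here neither protein has one to miss.

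Then we ask how many cells get the construct. Arrays typically carry a hundred or so plasmid copies, so template is unlikely to run out, but they are lost at some divisions, and a rolling male can lack the array in a ray lineage. If, for illustration, half of mutant sides have fusions and we supply enough protein in time to 70% of sides, fusions fall from 50% to about 15%. That leaves the rescue incomplete but easily visible.

So we should see clearly fewer ray fusions, chiefly of rays 8 and 9, in heated D01 males, with the extent varying among lines. Heated A11 males should resemble heated no-cDNA controls, and unheated animals should stay near the mutant frequency, allowing for slight promoter leak. All groups should remain small, with lengths matching equally treated no-cDNA rollers.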